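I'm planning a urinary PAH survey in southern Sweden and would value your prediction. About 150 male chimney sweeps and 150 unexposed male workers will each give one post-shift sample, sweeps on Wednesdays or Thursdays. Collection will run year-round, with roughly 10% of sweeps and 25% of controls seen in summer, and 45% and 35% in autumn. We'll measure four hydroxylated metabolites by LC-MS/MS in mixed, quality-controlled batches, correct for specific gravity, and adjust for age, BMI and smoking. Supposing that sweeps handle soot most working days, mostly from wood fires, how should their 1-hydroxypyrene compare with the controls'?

Wood soot contains pyrene, which sweeps absorb through both skin and lungs. It is excreted as conjugated 1-hydroxypyrene with a half-life of roughly 6–35 hours, so a Wednesday or Thursday post-shift sample captures that day's work plus some carry-over from earlier in the week. Your controls will mainly reflect diet and smoking, and you are adjusting for the latter.

The uneven seasons deserve a quick calculation, since domestic heating, barbecuing and workload all vary through the year. Your groups differ by 15 percentage points in summer sampling and 10 in autumn. Even if summer doubled or halved everyone's levels, that imbalance would shift the ratio of geometric means by only about 10%. This is far too little to create or conceal the difference expected from handling soot most days.

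Expect clearly higher 1-hydroxypyrene in the sweeps, probably several times the control level as a rough estimate, and persisting after adjustment. Their values will vary widely with recent tasks and glove use, and the lowest will overlap with those of controls who smoke.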